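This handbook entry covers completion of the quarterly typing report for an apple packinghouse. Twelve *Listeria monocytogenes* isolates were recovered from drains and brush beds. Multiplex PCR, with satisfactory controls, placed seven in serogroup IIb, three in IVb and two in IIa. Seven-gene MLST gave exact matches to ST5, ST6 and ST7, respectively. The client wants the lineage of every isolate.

Report these isolates in the usual way. Serogroup becomes a doubtful guide when an isolate has an unfamiliar genotype, because some lineage III strains carry the IIb marker ORF2819, and that lineage can be common where fruit is packed. A novel sequence type with no close relative would need placing in a tree with references from all four lineages. Here, every isolate belongs to an established type whose lineage is already known.

1. Confirm that each MLST record contains seven exact allele matches. The assignment rests on the identity of the sequence type, so the profile must be complete. All twelve meet this condition.

2. Look up the types in the Institut Pasteur *Listeria* database and note the date of access. ST5 and ST6 belong to lineage I, and ST7 belongs to lineage II. These assignments already rest on sequence relationships, so they do not depend on the PCR markers.

3. Compare those lineages with the serogroups, since a disagreement would need explaining before release. IIb and IVb ordinarily indicate lineage I, while IIa ordinarily indicates lineage II. Everything in this batch agrees.

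4. Enter the seven ST5 and three ST6 isolates as lineage I, and the two ST7 isolates as lineage II. No provisional wording is needed, because recovery from a packinghouse does not change the ancestry of a known type.

5. List PCR serogroup, sequence type and lineage in separate columns. This lets the client see the basis of each call and keeps a PCR pattern from being mistaken for a serotype determined with antisera.

6. Release the report with ten isolates in lineage I and two in lineage II. Do not build a tree or order genomes for this purpose, since either would delay an answer that is already secure.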